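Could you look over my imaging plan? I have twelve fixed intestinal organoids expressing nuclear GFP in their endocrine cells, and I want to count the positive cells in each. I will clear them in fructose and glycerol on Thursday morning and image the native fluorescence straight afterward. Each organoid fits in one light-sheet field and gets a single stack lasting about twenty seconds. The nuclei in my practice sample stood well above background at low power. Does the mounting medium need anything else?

The usual approach, a GFP-compatible medium and gentle illumination, falls short when imaging takes days or repeated passes, because fading makes later tiles look sparsely labeled. That is when 1% (w/w) EDTP (Quadrol) in the medium, gel and bath is worth testing. Your organoids, however, each get one twenty-second stack straight after clearing, so bright nuclei have no real opportunity to fade from view. Keep your medium as it is. Use the same low power throughout, avoid saturation, subtract background and count the nuclei as planned.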